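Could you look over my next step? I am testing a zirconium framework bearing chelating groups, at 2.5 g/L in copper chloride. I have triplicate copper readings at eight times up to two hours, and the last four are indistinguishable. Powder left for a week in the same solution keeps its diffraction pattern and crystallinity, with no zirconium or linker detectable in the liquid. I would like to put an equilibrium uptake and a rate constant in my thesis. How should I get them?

The standard analysis will serve you well. A short run can mislead when the sorbent changes phase or collapses in the test liquid, shedding metal it took up at first. ZIF-8 can behave that way with copper, although laboratories disagree, so it is something to check for each material. Your week-long soak already answers the question, since the framework stays intact in this very solution.

Convert each reading to uptake with q = (C₀ − Cₜ)V/m, where C₀ is the initial copper concentration, Cₜ is the concentration at time t, V is the volume and m is the starting dry mass. Average the last four points within each replicate, and give the mean and standard deviation across replicates as your equilibrium uptake.

For the rate constant k, fit the pseudo-second-order model, t/q = 1/(kqₑ²) + t/qₑ. Inspect the residuals as you normally would, and confirm that the fitted equilibrium uptake qₑ lies near your measured value. Then write it up with the dose, pH, temperature and starting concentration.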